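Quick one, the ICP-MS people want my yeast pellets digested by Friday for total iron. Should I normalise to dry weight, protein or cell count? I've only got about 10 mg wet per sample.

I'd use cell count. Your 10 mg wet is only about 2 mg dry, which is hard to weigh accurately without a microbalance, whereas counting uses almost none of the sample. Report iron as atoms or femtograms per cell.

Also ask the facility to measure phosphorus and sulfur in the same digest. Sulfur tracks protein and gives you a backup that accounts for pellet losses, while phosphorus varies more with polyphosphate stores.

I'd prepare them this way:

- Wash fresh cells twice in cold 1 mM EDTA and twice in ultrapure water to remove surface iron.
- Resuspend in 1 mL, and take 20 µL before the final spin. Dilute this about 1:20, break up clumps and count at least 200 cells in a haemocytometer. Record OD600 too.
- Digest the pellet in 200 µL of trace-metal grade concentrated nitric acid in acid-washed polypropylene. Let it sit for an hour, then heat at 85 to 95 °C for about two hours, loosely capped in a fume hood.
- If it isn't clear, cool it, add 50 to 100 µL of 30% hydrogen peroxide and rewarm gently.
- Dilute to 5 mL, giving roughly 3% acid, after confirming the facility's preferred volume and acid strength.

That should give iron in the tens of ppb, which is easily measurable, so contamination is the main risk. Carry three empty tubes through everything as blanks, and avoid metal spatulas.

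Dry weight is better if your treatments change cell size or cause heavy clumping. In that case, use a microbalance or dry a larger parallel culture to calibrate OD against mass. Protein is best for comparison with enzyme activities, but needs a separate aliquot and reproducible lysis.

If the pellets are already frozen, skip the washes, since thawed cells can leak metals. Resuspend, take the counting aliquot, and dry down and digest all the rest. Aim to digest by Thursday so that stubborn samples can have longer.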